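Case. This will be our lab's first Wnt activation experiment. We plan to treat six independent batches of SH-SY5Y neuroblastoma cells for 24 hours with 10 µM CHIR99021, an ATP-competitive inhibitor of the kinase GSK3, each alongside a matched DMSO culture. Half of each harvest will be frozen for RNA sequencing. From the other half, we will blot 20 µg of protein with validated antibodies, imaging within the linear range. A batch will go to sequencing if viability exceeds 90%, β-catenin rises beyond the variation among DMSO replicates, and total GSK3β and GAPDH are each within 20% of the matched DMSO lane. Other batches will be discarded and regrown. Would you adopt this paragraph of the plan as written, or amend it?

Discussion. I need these criteria to reject failed cultures without rejecting cells that have responded properly, so I should ask what each measurement would do in a successful experiment.

The dose and duration are conventional for Wnt activation. Toxicity is possible, but viability is measured, and matched DMSO cultures cover the solvent. Total β-catenin could be insensitive because of its junctional pool, yet accumulation is the direct expected consequence of inhibiting GSK3, so it is a reasonable check that treatment worked. GAPDH could respond to metabolic changes, although I have no strong reason to expect a large shift in such an abundant protein within a day.

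Total GSK3β gives me more pause. Requiring it to stay constant borrows the logic of short signalling experiments, where phosphorylation changes within minutes and total kinase serves as the reference. That works because there is little time for synthesis or degradation to matter. Here the kinase is itself the drug target and stays occupied for 24 hours. Being ATP-competitive tells me how the compound blocks catalysis, but promises nothing about protein abundance.

Is there a plausible route to a change? Inhibitor binding can alter a kinase's conformation, partners and turnover. From background knowledge of GSK3, I also know that its tyrosine autophosphorylation is linked to its stability, and that sustained pathway activity brings feedback on the complex it occupies. A fall in total GSK3β therefore seems a real possibility, although I cannot say that it would exceed 20% in these cells.

If it did, validated antibodies and linear imaging would faithfully record a drug effect, and I would call it a bad batch. I might regrow indefinitely, or eventually collect six batches that passed through blot noise or an unusually weak response. The sequencing would then describe a selected subset. Meanwhile, the criterion adds little, since loading and cell health are already assessed.

I am confident enough to amend the paragraph. I will remove total GSK3β from the acceptance rule, record it as an outcome, and keep the viability, β-catenin and GAPDH criteria as written.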